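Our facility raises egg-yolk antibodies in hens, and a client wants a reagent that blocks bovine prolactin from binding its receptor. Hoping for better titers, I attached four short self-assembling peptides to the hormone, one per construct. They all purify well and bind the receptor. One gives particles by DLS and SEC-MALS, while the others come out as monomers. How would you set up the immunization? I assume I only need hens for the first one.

Give the apparent monomers hens too. Both instruments can report a monomer for a fusion that nevertheless raises much stronger antibodies than the plain antigen, and your client needs no defined particle. Include unfused prolactin with the same boundaries, dose and adjuvant, then compare yolk titers and receptor blocking. If space is tight, favor varied peptides and any fusion that repeatedly leaves immobilized receptor a little more slowly than plain prolactin, without making that a requirement. Support for this comes from limited mouse work, so let the birds settle the ranking.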